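Seeing a yeast transport mutant fill its peroxisomes normally, you might decide that the mutated part does nothing. You could be wrong. The carrier that delivers the cargo, Pex7, is so plentiful that deliveries continue despite the fault. With about tenfold less carrier, normal cells cope and the mutant fails.

Now take honeybees trained on a mixture of odours. They may stick out their tongues equally often to every ingredient, although they learnt one best. A strong smell probably triggers this yes-or-no response even from a faint memory. Dilute the odours, and the favourite emerges.

In the yeast, and probably in the bees, the response is already as large as it gets, so a weaker system passes for a sound one. Bring that to the following choice.

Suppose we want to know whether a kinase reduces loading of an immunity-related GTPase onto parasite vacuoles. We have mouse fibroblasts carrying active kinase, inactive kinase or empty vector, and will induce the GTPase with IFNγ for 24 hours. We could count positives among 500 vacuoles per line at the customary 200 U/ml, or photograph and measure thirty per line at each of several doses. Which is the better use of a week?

The first design pairs a powerful stimulus with an easily passed test, so it too could overlook a large loss. Abundant GTPase, like spare Pex7, probably leaves enough to do the job despite interference. And a positive vacuole resembles the bee's tongue: dim or bright, it says yes. We could dismiss a real inhibitor with beautifully small error bars.

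Strong induction can hide reduced loading, and counting can miss it, so take the second design. Unlike the bee's yes or no, our signal can be graded, which gives us two things to fix. Titrate IFNγ in control cells from 0.1 to 200 U/ml, with an untreated well, and choose doses where loading is still rising. Try about 0.3 U/ml, though that figure rests on limited evidence, and keep 200 for comparison. Then pick vacuoles by phase contrast and compare their background-subtracted intensities across all three lines, at one unsaturated exposure.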